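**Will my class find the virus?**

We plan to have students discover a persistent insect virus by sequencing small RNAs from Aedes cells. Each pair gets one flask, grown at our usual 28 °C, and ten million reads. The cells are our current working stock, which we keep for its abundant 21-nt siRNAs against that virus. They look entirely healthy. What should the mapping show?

**Best answer**

You are detecting something through another party's response to it, which is worth a pause. Such tests come up empty whenever the target is present and the response is missing. Mosquito cells can, for instance, carry densovirus while yielding essentially no viral small RNAs, even though another infected stock of the same line yields plenty.

That failure needs a stock that makes no small RNAs from the virus in question. Yours is kept precisely because it makes them, and you are using the same cells under their normal conditions.

Run the practical as designed. Have students plot the 18–23 nt reads by length, position and strand, and expect a 21-nt peak on both viral strands, as produced by processing of double-stranded RNA.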